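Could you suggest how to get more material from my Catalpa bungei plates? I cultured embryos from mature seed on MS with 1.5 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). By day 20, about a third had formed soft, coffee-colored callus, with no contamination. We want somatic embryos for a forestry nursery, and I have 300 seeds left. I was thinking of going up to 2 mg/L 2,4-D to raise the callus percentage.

That brown callus will probably die when subcultured, as is typical of these embryos on 2,4-D with little cytokinin, so making more will not help. Start fresh embryos on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid, omitting 2,4-D. Judge success by green, compact callus, which should appear on half or more. Keeping cytokinin dominant, pass it through DKW medium and then back onto MS, where a minority should finally turn embryogenic. Your seed lot may respond differently, so try part of it first.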